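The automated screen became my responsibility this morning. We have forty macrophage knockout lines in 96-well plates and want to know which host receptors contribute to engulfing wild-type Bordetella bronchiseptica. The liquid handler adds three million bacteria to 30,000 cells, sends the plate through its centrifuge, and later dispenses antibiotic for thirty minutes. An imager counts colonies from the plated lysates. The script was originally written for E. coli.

The tempting move is to load the existing script and rank the lines by colony count. Yet if recovery is 0.01%, a parental well holds only 300 internal bacteria. Should the script's 100 µg/mL gentamicin spare one in a thousand, I would have up to 3,000 outside. A knockout that halves engulfment could shift the total by under 5%, and the plate washer cannot remove everything that sticks.

Before screening, I need a bacteria-only plate. Its wells will contain all three million organisms in screening medium plus 0.25, 0.5, 1 or 2 mg/mL gentamicin, held at 37 °C for thirty minutes. I'll collect the bacteria, rinse off the antibiotic and spread everything, since the robot's small spots would miss scarce survivors. The lowest dose giving no growth across repeats goes into the script. I'm budgeting for 1 mg/mL, which is 4 µL of 50 mg/mL stock in a final 200 µL, but that value is not established across strains. I'll also check that inoculum times surviving fraction is negligible beside my weakest well.

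The centrifuge command has to go. Driving cytotoxic bacteria onto macrophages can injure them within twenty minutes, letting antibiotic in and turning fragile lines into false hits.

The revised run will allow one hour of unspun contact, followed by thirty minutes at the chosen dose. The robot will then sample medium for lactate dehydrogenase. Any excess over that line's uninfected wells means I cut the bacterial load or contact time. Finally, it will wash, add 0.5% Triton X-100 and plate. Each score is 100 × bacteria recovered / bacteria added.

I'll retest hits with 40–100 nM bafilomycin A1 during the antibiotic step, watching for a rise that points to lysosomal killing. I'll also image internal and attached bacteria separately, in case the drug penetrates healthy cells.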